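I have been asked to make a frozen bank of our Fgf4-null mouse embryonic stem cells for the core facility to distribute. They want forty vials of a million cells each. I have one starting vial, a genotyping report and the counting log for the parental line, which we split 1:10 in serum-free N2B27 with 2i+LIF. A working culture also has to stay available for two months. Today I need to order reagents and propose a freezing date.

My first thought was to copy the parental schedule, since 2i already inhibits MEK downstream of FGF4. However, Fgf4-null cells can slow severely during long-term serum-free culture in 2i+LIF, for unknown reasons. A healthy first week would not rule that out.

I will therefore thaw them onto fibronectin in 2i+LIF plus 10% fetal bovine serum, keeping 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. The working culture will stay in that medium too.

Serum may not restore the full parental rate, so the date has to come from the mutant's own counts. I will calculate F as cells harvested divided by cells seeded and split no more thinly than 1:F. Reaching forty million cells in k passages takes at least forty million divided by F^k to start.

This advice rests on one laboratory's experience in one background, so I will keep plotting cumulative doublings. The sheet accompanying the vials will tell recipients to maintain the cells with serum and remove it at least one day before experiments.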